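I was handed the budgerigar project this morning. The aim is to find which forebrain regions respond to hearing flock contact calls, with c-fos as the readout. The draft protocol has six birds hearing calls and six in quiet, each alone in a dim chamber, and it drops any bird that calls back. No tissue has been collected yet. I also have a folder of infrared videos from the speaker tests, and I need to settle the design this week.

I should admit only measurably still birds to the main comparison, and book enough birds to allow for that. Flock calls may set a budgerigar pacing, climbing or flapping, and movement induces activity genes next to the vocal nuclei. Dropping callers would leave that signal in my supposedly auditory map, and I cannot trust dim light to prevent it.

The speaker videos can give me p, the fraction that stay awake, silent and still. I then need about 6/p playback birds. With zebra finches I would expect to lose half or more, but that figure is shaky and may not transfer, so I will use my own.

A colleague blind to treatment will count steps, hops and wing movements during each session and the hour before. I will fix a cutoff from resting controls before looking at any tissue and hold both groups to it.

A region counts as hearing-responsive if still listeners exceed still controls. I will process movers separately and report their number, since my selection may favor less responsive birds.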